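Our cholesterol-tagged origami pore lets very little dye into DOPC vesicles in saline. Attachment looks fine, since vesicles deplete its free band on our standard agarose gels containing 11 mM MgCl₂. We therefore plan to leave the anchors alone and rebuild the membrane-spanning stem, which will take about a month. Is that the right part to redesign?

Magnesium can bind even unanchored DNA to zwitterionic vesicles, so your anchors may still be the problem. Retest attachment with magnesium removed from the sample, vesicles, gel and running buffer. Simply adding NaCl is unreliable because it disperses in the wells. Exchange into buffered 500 mM NaCl, titrate with vesicles, and run an ice-cooled gel in 0.5× TAE. Outcomes vary among labs, and compact pores may unfold, so check folding by microscopy and confirm that anchor-free pores stay unshifted. If tagged pores still shift progressively, turn to the stem.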